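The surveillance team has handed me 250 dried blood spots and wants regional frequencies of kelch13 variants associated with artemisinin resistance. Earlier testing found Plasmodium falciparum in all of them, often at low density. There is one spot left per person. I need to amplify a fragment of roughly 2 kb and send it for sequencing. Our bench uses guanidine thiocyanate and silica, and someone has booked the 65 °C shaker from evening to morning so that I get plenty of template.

My frequencies will describe only the infections that amplify. If extraction loses the sparse ones, I get a smaller sample weighted towards heavy infections, with no second spot to fall back on.

So I am changing that booking. Overnight lysis can leave low-density parasite DNA undetectable even though human DNA comes out better. I will shake for two hours at 65 °C, then bind, wash and elute at once. One hour suffices for short 18S targets, but this long fragment benefits from the second. Unstarted spots stay dry.

This guidance comes from cultured material in a single laboratory, so I will first compare one and two hours on at least three expendable low-density spots each, in duplicate. I can estimate recovery as 2^(one-hour 18S Ct − two-hour 18S Ct), but the kelch13 product itself must confirm the choice.

Each batch will carry a blank and a weak positive. If that positive fails, I stop, regardless of actin. I will report variants among successfully sequenced samples and list failures by region and density, never as wild type.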